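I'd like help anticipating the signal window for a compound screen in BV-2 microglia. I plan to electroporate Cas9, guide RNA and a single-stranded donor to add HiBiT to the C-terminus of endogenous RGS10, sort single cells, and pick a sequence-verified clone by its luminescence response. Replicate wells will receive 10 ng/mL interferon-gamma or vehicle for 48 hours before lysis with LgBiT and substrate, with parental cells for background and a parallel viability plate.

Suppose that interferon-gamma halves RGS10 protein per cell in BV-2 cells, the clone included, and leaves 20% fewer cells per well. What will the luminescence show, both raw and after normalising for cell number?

With LgBiT and substrate in excess, lytic HiBiT luminescence is proportional to the amount of tagged protein in the well. That amount is the protein per cell multiplied by the number of cells, so the two effects of interferon-gamma multiply.

One concern is that the insertion could disturb RGS10 regulation, for example by changing transcript stability or protein turnover. To alter the prediction, it would have to change the fractional response to cytokine, since a constant change in expression cancels against vehicle. The tag is only 11 amino acids long and leaves the promoter intact. More decisively, the halving is stated to hold in the clone itself, so this concern does not apply.

Background could compress the window. If it contributed a tenth of the vehicle reading, a true ratio of 0.40 would appear as 0.46. HiBiT background is usually small for a reasonably expressed protein, and the parental wells allow it to be subtracted.

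Normalisation also assumes that the viability signal tracks cell number. Interferon-gamma can change microglial size and metabolism, and a 10% rise in viability signal per cell would move a normalised value of 0.50 to about 0.45. A shift of that size would leave the interpretation intact, and a single comparison with cell counts would calibrate it.

The raw luminescence, after background subtraction, should therefore be about 0.5 × 0.8 = 0.40 of vehicle, which is a 60% decrease or a 2.5-fold window. After normalising for cell number, it should be about 0.50 of vehicle, a twofold window that reflects the true change in RGS10 per cell. A compound that fully restored RGS10 without restoring cell number would bring the raw signal to about 80% of vehicle and the normalised signal to about 100%.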